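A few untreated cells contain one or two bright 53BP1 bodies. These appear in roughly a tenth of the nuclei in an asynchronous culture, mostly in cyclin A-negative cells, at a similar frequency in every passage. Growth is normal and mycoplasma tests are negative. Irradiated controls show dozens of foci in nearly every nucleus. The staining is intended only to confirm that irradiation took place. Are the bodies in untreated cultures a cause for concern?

No, these sound like normal 53BP1 nuclear bodies. They form when stretches of DNA left incompletely replicated in one cycle pass through mitosis and are shielded by 53BP1 in the daughter cells. They persist through G1 and mostly resolve during S phase, which explains why you see them in cyclin A-negative cells. One or two in about a tenth of nuclei is ordinary for cultured cells, particularly with a stable frequency and normal growth.

They won't interfere with confirming irradiation, since dozens of foci are easy to distinguish from a couple of large bodies. If you want a formal criterion, score the percentage of nuclei with more than ten foci alongside an untreated sample, keeping the interval between irradiation and fixation consistent. Set the exposure on the irradiated foci, which may be dimmer than the bodies, and use it for both samples. Otherwise, carry on as you are.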